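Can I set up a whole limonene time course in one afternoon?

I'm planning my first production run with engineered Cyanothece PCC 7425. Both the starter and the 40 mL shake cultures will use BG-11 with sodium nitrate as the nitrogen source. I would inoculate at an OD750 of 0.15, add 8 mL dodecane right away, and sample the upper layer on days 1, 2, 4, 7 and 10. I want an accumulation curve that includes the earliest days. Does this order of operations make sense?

Add the dodecane at inoculation, just as you propose. Your cells will be growing on nitrate, where a 20% overlay has very little effect on this strain's growth.

The order matters when PCC 7425 is moved at low density into medium with urea as its only nitrogen source. An immediate overlay then costs both biomass and limonene, and holding it back for about 72 hours reduces the damage. Copying that precaution here would leave you without day 1 and day 2 samples and let early limonene evaporate.

For your run, do the following.

1. Inoculate at least three replicate 40 mL cultures at an OD750 of 0.15 from the same starter, so you can see the variation between flasks.
2. Add 8 mL dodecane to each and take a small sample of it as your time-zero baseline.
3. Shake the flasks under even illumination. Suitable conditions are 30°C and 18.75 µmol photons/m²/s.
4. On each sampling day, let the phases separate and transfer a small, recorded volume of the top layer to a GC vial. Cap it promptly, because limonene is volatile.
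5. Draw culture from below the layer for OD750, avoiding solvent droplets, which scatter light.
6. Quantify limonene against standards made in dodecane, using the same internal standard in samples and calibrants.
7. For each time point, multiply the concentration by the overlay volume present just before sampling. Add the limonene removed in earlier samples, then divide by the culture volume.

Plot that total against time, with the growth curve beside it. Keep product per culture volume as your main result, since a value per cell says little about how much a flask actually delivered.

You can do the entire setup in one afternoon, overlay included, and take your first production sample the next day.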